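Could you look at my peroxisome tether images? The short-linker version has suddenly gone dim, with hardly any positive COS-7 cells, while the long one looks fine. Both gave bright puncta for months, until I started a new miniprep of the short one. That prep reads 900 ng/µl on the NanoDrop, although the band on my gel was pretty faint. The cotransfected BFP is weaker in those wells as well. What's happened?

Your new miniprep probably contains much less plasmid than the NanoDrop says. A faint band at 900 ng/µl suggests that something else is absorbing, usually RNA from old or missing RNase A, so you're underdosing the tether. The weaker BFP fits too, because RNA competes for transfection reagent, and carried-over salt or endotoxin can drag down the whole well. I can't see the images here, but your description points to the prep.

1. Measure it with a dsDNA dye such as Qubit, or run a nominal 200 ng of both plasmids side by side after linearising them. A much weaker short-linker band confirms the overestimate, and a fuzzy cloud near the dye front is RNA. Look early, before it runs off.

2. Check the NanoDrop ratios. Clean plasmid has a 260/280 of about 1.8 to 1.9, while 2.0 or above suggests RNA. A 260/230 well below 1.8 suggests wash or guanidine carryover.

3. Remake the prep from a freshly streaked colony, grown for 12 to 16 hours with fresh antibiotic. Use resuspension buffer with fresh RNase A at about 100 µg/ml, invert gently during lysis, and include all washes and the dry spin. A low-endotoxin midiprep is worthwhile for a construct you use this often.

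4. Send it for whole-plasmid sequencing, since a new colony can carry a rearrangement, especially with repetitive linkers. That alone wouldn't readily explain the faint band and weak BFP, but it's cheap to exclude.

5. Transfect the replacement, the suspect prep and the long version side by side, each with BFP. Include the old short prep if any remains. If both puncta and BFP recover with the replacement, discard the suspect tube.

If clean DNA restores BFP but the tether stays dim, retransform from the original stock and test two or three colonies. Even an apparently empty tube usually gives colonies after a rinse with 10 µl of water. Make a glycerol stock of the one that works.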